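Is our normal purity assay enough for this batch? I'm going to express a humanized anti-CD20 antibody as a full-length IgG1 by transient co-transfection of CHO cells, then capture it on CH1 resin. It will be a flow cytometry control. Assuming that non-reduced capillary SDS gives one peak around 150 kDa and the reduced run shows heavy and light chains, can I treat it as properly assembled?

Your antibody is full-length, which makes size informative. Certain humanized heavy chains are secreted from transient CHO as homodimers lacking light chain. That causes trouble with co-expressed Fab, where both the intended product and the Fd homodimer weigh about 50 kDa and need non-reduced intact LC-MS to tell them apart.

In your format, a heavy-chain homodimer would run near 100 kDa, well separated from IgG at 150 kDa, so your ordinary assay would reveal it. If you get the single peak you describe, accept the batch and start staining.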